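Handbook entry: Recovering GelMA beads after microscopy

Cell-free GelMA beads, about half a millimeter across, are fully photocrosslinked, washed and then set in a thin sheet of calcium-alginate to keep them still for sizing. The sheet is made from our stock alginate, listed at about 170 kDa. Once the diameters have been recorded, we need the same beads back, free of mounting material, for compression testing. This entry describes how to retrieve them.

The GelMA was cured before it met the alginate, so the alginate lies outside its network. Long chains need shortening when GelMA is crosslinked around them, but these can disperse straight into the bath.

1. Rock the sheet at 37 °C in phosphate-buffered saline with 55 mM sodium citrate to strip its calcium. Allow roughly 20 minutes.
2. Let the beads settle and replace the buffer several times to remove dissolved alginate.
3. Try fluorescein-labeled alginate once, since laboratories have had mixed success with washout. Rinse further if bead surfaces glow.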